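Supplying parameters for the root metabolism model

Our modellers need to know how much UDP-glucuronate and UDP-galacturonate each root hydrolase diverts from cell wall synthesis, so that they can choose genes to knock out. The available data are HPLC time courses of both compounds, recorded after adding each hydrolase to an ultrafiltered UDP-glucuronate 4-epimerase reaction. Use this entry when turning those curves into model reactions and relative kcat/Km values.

Fit nothing until you have excluded interconversion. Epimerase that escapes filtration lets a hydrolase specific for one compound deplete both. The model would then contain a nonexistent reaction, with a rate that partly reflects the contaminant, and could favour the wrong knockout.

1. Assay the filtrate batch that produced the curves. This is the deciding step. Add fresh UDP-glucuronate, leave out hydrolase, and look for additional UDP-galacturonate over the longest assay time. Without that addition, equilibrium hides any activity. Traces matter: below saturation, a non-substrate's half-life can be as short as 0.69/((kcat/Km) × [epimerase]), using the epimerase's own kcat/Km.

2. Clean up active batches by another route, such as chromatography, then recheck activity and sugar recovery and record new curves. Add epimerase back to one sample, because a peak that then falls faster is probably being consumed indirectly.

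3. Identify the products, including those in early samples. Two substrates should give two different sugar products, so finding only one suggests interconversion. First exclude comigration and any loss of the distinguishing stereocentre. Product that still rises after its apparent precursor has gone also points to replenishment.

4. Run untreated UDP-glucuronate and purified UDP-galacturonate separately. This ties each product to its source and can expose interconversion by the hydrolase preparation itself.

5. Reconcile substrate loss with product gain against a hydrolase-free blank, so that chemical breakdown is not entered as enzymatic flux.

Give the modellers only reactions that interconversion cannot explain. Where doubt remains, record that at least one compound is accepted and withhold the relative constants. Existing curves are usable if the filtrate is inactive, nothing else interconverts the pair and the products match.

Carryover has been inferred from reaction behaviour in just one epimerase system, so let step 1 decide whether it affects ours.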